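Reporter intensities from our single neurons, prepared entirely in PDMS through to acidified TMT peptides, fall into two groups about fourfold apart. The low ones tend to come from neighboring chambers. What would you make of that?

I'd suspect a preparation effect, most likely uneven reagent delivery to chambers that share a feed or control line. A bubble or partly opening valve can leave a whole group short of trypsin or TMT. Next comes local evaporation, which dries peptides onto the walls, then patchy surface passivation. Neurons can differ fourfold in protein content, but that should only follow position if loading grouped them by size or type.

Start by mapping unnormalized reporter totals onto the chip. Low values along one branch suggest delivery, while those near edges or ports suggest drying. Also plot them against cell size, loading order, plex and TMT channel, because neighbors often share these too. If the same tags are always low, suspect hydrolyzed aliquots and replace them.

Then look at the peptides. Relatively more signal from missed cleavages in the low cells points to poor digestion, and selective loss of hydrophobic peptides points to adsorption. Similar histone signal with less cytoplasmic protein suggests smaller or damaged cells. Good overall labeling efficiency won't clear individual chambers, especially if a carrier dominates the pool.

The deciding experiment is to load the same lysate, about 200 to 500 pg, into every chamber and shuffle the tag positions. If the low signal clusters by position, it is the chip, and if it follows the tags, it is the reagent. If it disappears, look at cell loading or biology. A fluorescent dye run with the real timings will reveal underfilling or shrinkage.

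For delivery, prime against closed outlets until the air is gone and lengthen the fills. For drying, humidify the chip and keep control lines filled with water. For adsorption, precoat with about 0.1% dodecyl maltoside and keep 0.01 to 0.05% in the buffers. If you quench with hydroxylamine, watch as formic acid goes in, since in PDMS the pair can darken channels and form bubbles that may displace sample. If you see either, quench instead with about 50 mM Tris, pH 8, for an hour.

In the existing data, exclude cells near blank levels and include position as a covariate. Scaling alone won't repair the noisier low group, so don't call it a neuronal subtype yet.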